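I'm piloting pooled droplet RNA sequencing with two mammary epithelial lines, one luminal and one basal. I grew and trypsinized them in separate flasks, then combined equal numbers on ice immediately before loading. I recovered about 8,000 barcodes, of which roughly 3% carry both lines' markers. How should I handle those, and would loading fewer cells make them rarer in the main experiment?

Mixed barcodes arise when cells meet in a droplet by chance, or when neighbors remain joined through dissociation and push doublets beyond the loading prediction. Your lines grew apart, so there were no junctions between them to survive. The ordinary loading calculation applies.

Look up your platform's rate for 8,000 recovered cells. If it is about 6%, an equal pool should give 2 × 0.5 × 0.5 × 6% = 3% mixed barcodes, matching yours. Remove them with standard doublet filtering. Halving the load should roughly halve their share.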